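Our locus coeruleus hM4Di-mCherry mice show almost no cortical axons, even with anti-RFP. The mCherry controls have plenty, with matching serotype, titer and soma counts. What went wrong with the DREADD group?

Probably nothing went wrong. Free mCherry fills the cytoplasm, whereas hM4Di-mCherry is a membrane protein that has to be trafficked, and often little reaches axons as long and fine as those of the locus coeruleus. Matching titer and soma counts doesn't make the two labels equivalent, and anti-RFP can only amplify what is there.

The quickest check is to costain spare cortical sections for RFP and dopamine beta-hydroxylase or the norepinephrine transporter. Similar noradrenergic fiber density in both groups means the axons are present but poorly labeled, assuming most of the nucleus was transduced. A confocal and tyramide amplification may then reveal more of them.

Less likely, receptor overexpression has damaged the neurons. That would show as reduced noradrenergic fiber density, perhaps with abnormal TH-positive somas or gliosis, and would call for a lower titer. If the DREADD group had less time to express, match the groups at six weeks or more.

For anatomy, use the mCherry controls, or co-inject a Cre-dependent GFP next time if you're using a Cre line. Sparse axonal label doesn't undermine systemic agonist experiments, since the receptor can act at the soma, though you should confirm inhibition with recordings or evoked Fos. If you plan cortical infusions, verify suppression of release there first, and consider the axon-targeted hM4Di-neurexin variant.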